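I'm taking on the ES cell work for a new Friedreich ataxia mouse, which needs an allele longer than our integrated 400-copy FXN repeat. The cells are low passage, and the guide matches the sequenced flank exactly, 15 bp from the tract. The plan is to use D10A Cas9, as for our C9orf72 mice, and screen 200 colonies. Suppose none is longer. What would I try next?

A mismatch under the guide would be the first suspect, but the flank sequence excludes it.

What stands out is that our confidence in this method was earned on a different target. When I damage DNA and wait for repair to build something, success can depend on the particular combination of damage and sequence. Repeating an unproductive combination on a larger scale may just consume cells.

Our combination would be a nick and a GAA tract. Although nicks expand the C9orf72 repeat, they can leave the FXN and TCF4 triplets with no detectable gains. Nobody has explained this. Another position or the opposite strand might work, but I could spend months on that, or wrongly decide that the allele has reached its limit.

So I'd keep the guide and change to wild-type Cas9, making one double-strand break. The contractions that cutting causes at C9orf72 shouldn't deter me, since most FXN tracts keep their length and around 3% gain 100–240 copies. Experience elsewhere is mixed, so I'll check my first plate against untreated subclones before booking injections.

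I'd electroporate two million cells with about 120 pmol of protein and 230 pmol of guide, then pick 200–300 colonies on day ten. A missing PCR band won't count as a gain, because a primer site may be deleted. Before any clone goes into blastocysts, I'll confirm its length and purity with long reads and sequence both flanks.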